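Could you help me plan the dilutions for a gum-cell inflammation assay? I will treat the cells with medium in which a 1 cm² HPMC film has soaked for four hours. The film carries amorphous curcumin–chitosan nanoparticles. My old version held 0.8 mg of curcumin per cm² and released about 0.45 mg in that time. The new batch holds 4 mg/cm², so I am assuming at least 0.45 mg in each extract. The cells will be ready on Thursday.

A slowly disintegrating gel film can release fewer milligrams when it holds more amorphous drug, so your 0.45 mg is not a minimum. The particles probably dissolve faster than drug can leave, and it precipitates inside the gel. Budget for a few percent release: 3% of 4 mg is only 0.12 mg.

Before Thursday, extract old and new films side by side in your culture medium, checking that the volume can dissolve the dose. Assay several time points with minimal dilution and low standards, and compare both milligrams and percentages. Calculate the cell doses from those measured concentrations.

If the new film delivers less, use the old one this week and recast the high loading in a faster-disintegrating matrix, such as hydroxypropyl starch. Confirm its disintegration time, release, content uniformity and crystallinity after storage. Swapping plasticizers or borrowing additives that help lightly loaded films is unlikely to rescue the HPMC batch.

The evidence for this behavior is narrow and the precipitation is inferred. Assaying a spent film and examining it by X-ray diffraction will help you check.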